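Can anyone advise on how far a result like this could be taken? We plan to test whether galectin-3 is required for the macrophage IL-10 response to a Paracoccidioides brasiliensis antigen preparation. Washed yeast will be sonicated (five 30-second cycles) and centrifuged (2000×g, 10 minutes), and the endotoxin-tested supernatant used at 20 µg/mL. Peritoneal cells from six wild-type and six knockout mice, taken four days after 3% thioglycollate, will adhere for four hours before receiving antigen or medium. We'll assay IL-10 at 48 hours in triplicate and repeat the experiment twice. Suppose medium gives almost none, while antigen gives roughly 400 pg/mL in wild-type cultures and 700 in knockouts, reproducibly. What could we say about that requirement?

For galectin-3 to be required, removing it should abolish or sharply reduce the response. Our knockouts make about 1.75 times as much IL-10, so let's ask whether anything we add or do could disguise a real dependence.

We can start with the antigen. Sonication and a 2000×g spin leave us with proteins, glycans, membranes and small wall fragments, which can engage several receptors. Endotoxin is the obvious unwanted stimulus, but we have tested for it, and assuming it was negligible, it won't explain hundreds of pg/mL. The fungal components are what we meant to test. One of them might act through galectin-3 while others don't, which simply makes our conclusion a statement about the whole preparation.

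Then we have the medium. If it contains serum, could bovine galectin-3 rescue the knockouts? Diluted serum should supply at most roughly a few ng/mL, whereas the extracellular effects of this lectin generally need something nearer µg/mL. It wouldn't restore the intracellular pool either, so a complete hidden rescue is very unlikely.

Finally, thioglycollate and plastic do more than collect cells. They activate and select them, and galectin-3 influences recruitment, adhesion and survival. The nearly blank medium wells tell us that this handling doesn't produce the IL-10 by itself. Unequal numbers of attached macrophages could affect the 700 versus 400 comparison, although explaining it entirely would take about 75% more knockout cells. Concealing a near-total loss of response would take many times more, which is implausible with equal seeding.

We can therefore say that galectin-3 is not required for thioglycollate-elicited peritoneal macrophages to produce IL-10 in response to this preparation at 20 µg/mL over 48 hours. The higher knockout value suggests that galectin-3 restrains the response. To take that further, we would normalise to viable adherent cells and use acute depletion or re-expression to separate direct regulation from differences in the recruited population. We shouldn't extend either claim to live infection yet.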